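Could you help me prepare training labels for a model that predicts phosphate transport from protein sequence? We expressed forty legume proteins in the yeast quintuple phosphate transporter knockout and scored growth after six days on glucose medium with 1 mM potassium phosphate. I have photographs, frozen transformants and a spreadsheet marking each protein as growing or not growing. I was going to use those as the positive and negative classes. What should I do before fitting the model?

The usual practice is to treat every nongrower as a negative, but that probably mixes inactive proteins with transporters too weak to sustain a cell alone. Your model would learn that mistake. I would fix the labels first.

1. Revive the transformants in selective medium with 1 mM glycerol-3-phosphate (G3P), an organic phosphorus source this knockout can use. Wash them and starve them of phosphorus for four hours.
2. Make two glucose plate series at 0, 0.1, 1 and 10 mM phosphate. Give one series 1 mM G3P, so that candidates need only add to existing growth.
3. Spot serial dilutions beside vector-only, known-transporter and wild-type controls. Incubate at 28°C, allowing roughly three days with G3P and up to six without.
4. Label rescue without G3P as positive. Label a phosphate-dependent gain over the vector, seen only with G3P, as provisionally weak. An equal gain at zero phosphate does not count.
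5. Reserve the negative class for proteins that fail both series.

Support for this supplement is still thin, so check representatives of each class by radioactive phosphate uptake before training.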